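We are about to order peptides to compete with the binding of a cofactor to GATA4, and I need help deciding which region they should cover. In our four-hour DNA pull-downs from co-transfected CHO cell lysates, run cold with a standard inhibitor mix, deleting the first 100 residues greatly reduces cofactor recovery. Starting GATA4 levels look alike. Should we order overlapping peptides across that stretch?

Hold the order, because selective degradation of the truncation during binding would give the same result. Standard mixes inhibit the proteasome poorly, so repeat with fresh 20 µg/mL MG-132 plus your mix in every lysate and binding buffer. Evidence is limited to truncated Oct4, so check against DMSO alone. Whole-reaction signals, beads included, should hold steady from start to finish. Use a DNA site configuration that supports recruitment, and divide bound cofactor by its input, which each construct may alter. Subtract the cofactor-only ratio, and order only if the defect remains at similar bait recovery.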